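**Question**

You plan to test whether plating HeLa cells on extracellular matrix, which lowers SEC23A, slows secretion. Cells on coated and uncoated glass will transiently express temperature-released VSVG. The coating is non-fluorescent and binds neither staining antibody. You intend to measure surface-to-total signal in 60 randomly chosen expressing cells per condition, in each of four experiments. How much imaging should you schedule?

**Model answer**

Background from the matrix is the obvious concern, but this coating neither fluoresces nor binds the antibodies.

More importantly, random sampling mostly captures cells under little strain, and a weakness can go unnoticed until a system is taxed. Colon cell sheets on standard membranes, for instance, look healthy in air but break down when their upper surface loses oxygen and meets bacteria.

Here the strain comes from abundant cargo. Sixty cells will include few high expressers, so the average could wrongly suggest that matrix has no effect.

Lowering SEC23A inhibits transport by roughly 20–30% in high expressers and little in the rest, probably because SEC23B compensates at low load. Keep the bright cells, avoid detector saturation, and report each expression class separately, with boundaries shared between conditions. If high means the top fifth of controls, obtaining 50 to 100 such cells requires scheduling about 250 to 500 cells per condition in every experiment.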